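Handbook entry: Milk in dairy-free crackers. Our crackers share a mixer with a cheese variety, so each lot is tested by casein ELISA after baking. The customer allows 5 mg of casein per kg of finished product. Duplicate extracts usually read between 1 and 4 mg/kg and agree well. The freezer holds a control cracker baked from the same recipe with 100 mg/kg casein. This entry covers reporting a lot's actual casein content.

1. Bake a blank and references containing 2.5, 5, 10 and 25 mg/kg finished cracker, adding milk before baking. Recovery can fall steeply at trace levels, so correcting with the freezer control could halve your answer, even when duplicates agree.
2. Extract each repeatedly alongside the samples, and divide mean reading by true content. Evidence for the decline is limited and concerns egg, so this checks it for milk.
3. Unless recovery is flat, interpolate content between the references whose readings bracket the sample's. Never extrapolate below the lowest, where recovery is unknown.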